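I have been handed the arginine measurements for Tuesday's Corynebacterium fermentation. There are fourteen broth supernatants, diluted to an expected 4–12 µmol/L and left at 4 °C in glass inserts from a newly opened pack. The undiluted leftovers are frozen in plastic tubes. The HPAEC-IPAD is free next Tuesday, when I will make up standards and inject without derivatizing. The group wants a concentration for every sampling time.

Arginine is hardly retained here, so its peak includes whatever else elutes early, including something from unwashed glass. That adds perhaps 0.5 µmol/L immediately and 2.5 after a refrigerated week, which new standards won't offset. Those figures are tentative, so before assuming any adsorptive loss I'll inject water held in our inserts for a week, alongside water just added. Calling the apparent arginine b, my bias is about 100 × b/C percent at true concentration C. Unless C exceeds 20b, I'll redilute the frozen leftovers into polypropylene, with standards and blanks to match.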